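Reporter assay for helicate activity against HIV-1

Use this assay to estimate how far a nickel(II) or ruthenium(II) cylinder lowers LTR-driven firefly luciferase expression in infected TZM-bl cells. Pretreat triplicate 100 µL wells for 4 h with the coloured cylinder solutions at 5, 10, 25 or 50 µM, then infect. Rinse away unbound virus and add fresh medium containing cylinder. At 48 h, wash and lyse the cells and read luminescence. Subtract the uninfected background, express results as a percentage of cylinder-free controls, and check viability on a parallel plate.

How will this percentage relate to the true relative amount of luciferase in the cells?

Let's ask what a luciferase readout takes for granted. It works best in nearly colourless lysates, where light escapes equally well from every well and the enzyme is uninhibited. Our cylinders are coloured, so they could absorb some of the emission and mimic antiviral activity. What matters is how much is present when we read the plate.

To lose 10% of the light, we need an absorbance of about 0.05. With a rough extinction coefficient of 10,000 per molar per centimetre in the emission band and a 0.3 cm path, that takes around 15 µM cylinder. The dosing medium could manage that, but we remove it and wash before lysis. Even 1% carryover from the top dose leaves only about 0.5 µM.

What about cylinder held by the cells? They occupy roughly 0.05 µL per well, so even 1 mM inside them becomes about 0.5 µM in 100 µL of lysate and reagent. Together, these sources would absorb around 1% of the light. Direct quenching or enzyme inhibition would have to be potent at that residual level, and we have no particular reason to expect it, especially as the emitter is sheltered inside the enzyme.

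We should therefore expect the percentage to track the true relative amount of luciferase, within ordinary assay error. A reading of 30% means about 30% as much infection-induced luciferase as in the controls, and the viability plate tells us whether cell loss contributed to that fall.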